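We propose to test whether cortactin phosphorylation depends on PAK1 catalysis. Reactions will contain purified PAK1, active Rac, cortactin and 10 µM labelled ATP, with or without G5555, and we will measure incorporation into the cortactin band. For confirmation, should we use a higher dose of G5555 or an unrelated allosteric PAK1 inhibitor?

Review: Competition from ATP should not defeat the drug at so low an ATP concentration.

Relying on two inhibitors can mislead when the inactivated protein gains an activity of its own. In fibroblasts, drug-bound or kinase-dead PAK appears to scaffold excess PI3K signalling. Results differ among labs, so cellular migration claims call for checking phospho-AKT and cortactin rings, then testing PI3K co-inhibition.

That ambiguity requires a signalling network between the kinase and the readout. These reactions use purified proteins and measure phosphate transfer itself, so conventional inhibitor reasoning holds.

Choose the allosteric compound. More G5555 would be likelier to inhibit any contaminating kinase, whereas unrelated compounds are unlikely to share one. Match the solvent, sample while incorporation is linear, and accept suppression by both as good evidence of PAK1 catalysis.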